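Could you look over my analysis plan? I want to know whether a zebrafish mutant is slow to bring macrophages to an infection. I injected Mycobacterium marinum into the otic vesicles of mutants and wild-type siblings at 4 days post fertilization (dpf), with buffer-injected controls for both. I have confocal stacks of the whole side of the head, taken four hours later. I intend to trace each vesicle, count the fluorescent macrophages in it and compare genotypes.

Extend your count into the tissue around the vesicle. Tracing the wall works at 3 dpf, but by 4 dpf macrophages enter less readily and collect outside it. You would miss responding cells and could overlook a real defect.

1. In your wild types, plot macrophage density against distance from the wall, separately for infected and buffer-injected larvae.
2. Draw a band extending to where those curves meet. Fix its width before examining the mutants.
3. Record interior and band counts separately for every larva, and use their sum as your main outcome.
4. Within each genotype, subtract the mean buffer sum from the mean infected sum. This accounts for resident cells and those drawn by the needle.
5. Compare these net values, then repeat with a slightly narrower and a slightly wider band.

The age effect rests on qualitative imaging, and no band width has been validated, so film a few larvae from one to five hours after injection to check your region. If you prefer counting only the interior, repeat the injections at 3 dpf.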